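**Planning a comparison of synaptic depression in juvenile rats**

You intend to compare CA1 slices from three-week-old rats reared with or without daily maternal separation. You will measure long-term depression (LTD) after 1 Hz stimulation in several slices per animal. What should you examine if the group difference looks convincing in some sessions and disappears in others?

**Possible cause:** Slices may be tested at different delays after cutting. In mature rat CA1, LTD takes hours to emerge, and an aged deficit at 3–5 hours largely closes by 5–7, so pooling conceals it. Juvenile timings aren't established.

**Action:** Log the interval from dissection to each train and match it across rearing groups. Plot LTD against that interval for each group, adding early and late slices where needed. If LTD is robust and flat, keep your normal recovery time. If it shifts, record and report matched early and late windows separately.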